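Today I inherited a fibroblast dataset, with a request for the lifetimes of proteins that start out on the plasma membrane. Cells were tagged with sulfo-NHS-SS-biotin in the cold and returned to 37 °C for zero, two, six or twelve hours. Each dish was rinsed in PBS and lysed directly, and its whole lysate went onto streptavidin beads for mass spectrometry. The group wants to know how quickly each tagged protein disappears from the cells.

Calling these curves uptake rates would be wrong, since they count tagged protein wherever it sits. In uptake assays, biotin surviving a surface strip passes for internalized cargo, to an extent that differs by lab and that I would check with never-warmed, stripped cells. These dishes were lysed directly, however, and surface molecules belong in the total. Nothing needs masking. I'll divide each protein's signal by its starting value, fit exp(−kt), inspect the fit, and report ln(2)/k as an apparent half-life, since shedding or tag loss also removes signal.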